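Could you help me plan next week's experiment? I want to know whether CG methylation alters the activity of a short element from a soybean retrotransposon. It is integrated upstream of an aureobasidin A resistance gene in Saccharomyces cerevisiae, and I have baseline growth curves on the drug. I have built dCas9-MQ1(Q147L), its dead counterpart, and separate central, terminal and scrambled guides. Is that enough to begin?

Your host is budding yeast, which has no DNA methylation of its own. A demethylase becomes necessary where the host may methylate the reporter first, as in an infiltrated leaf. Your element starts bare, so go ahead with MQ1.

Compare growth on aureobasidin A for each guide against scrambled, using at least eight colonies, and run the dead enzyme alongside to reveal binding effects. Confirm added methylation by bisulfite sequencing, and see whether methylation inhibitors reverse any growth change. A negative would not settle matters for soybean, because yeast lacks plant regulators.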